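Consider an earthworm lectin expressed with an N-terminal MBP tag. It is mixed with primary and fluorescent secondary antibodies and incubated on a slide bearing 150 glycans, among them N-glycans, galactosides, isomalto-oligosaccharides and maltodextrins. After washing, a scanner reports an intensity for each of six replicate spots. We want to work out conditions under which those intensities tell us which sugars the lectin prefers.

Fluorescence reports retained protein, regardless of which domain anchors it. Since MBP binds α-glucans, we must make its contribution negligible.

Let K be the tag's dissociation constant for a printed glycan. A soluble competitor at concentration C, with dissociation constant Kc, leaves only 1/(1 + C/Kc) of the unattached tag available. Therefore:

**K(apparent) = K × (1 + C/Kc)**

For 10 mM maltose, Kc is about 1 µM and the factor is about 10,000. But this weakens binding by a finite amount. Printed maltotriose and longer maltodextrins start with a smaller K than maltose has, and antibody-linked tags probably engage several at once. Such spots can therefore stay bright and pass for lectin ligands.

At fixed C, the way to increase the factor is to reduce Kc. Maltotriose has a Kc near 0.16 µM, giving about 60,000 at 10 mM. That sixfold gain can clear what maltose leaves behind. The procedure follows:

1. Competition should begin before the slide is reached, so preincubate the fusion for 15 minutes with **10 mM maltotriose** in pH 7.4 PBS containing 0.1% BSA and any necessary metals.
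2. C must stay high, so use this buffer on the slide and in any antibody step.
3. Rinsing removes competitor, so supply **1 mM maltotriose in each wash**. Wash twice with 0.01% Tween-20, once without, and spin dry.
4. The equation cannot guarantee blank spots, and the amounts have not been titrated. Run equimolar, identically detected MBP with and without competitor, confirming that the antibody sees liganded MBP. If long chains remain visible, increase wash maltotriose or use less protein.
5. Accept glycans that are positive in all six replicates and negative with blocked MBP.

The same equation applies to the lectin if it binds maltotriose. Testing for glucose or α-glucan specificity therefore requires an MBP-free protein.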